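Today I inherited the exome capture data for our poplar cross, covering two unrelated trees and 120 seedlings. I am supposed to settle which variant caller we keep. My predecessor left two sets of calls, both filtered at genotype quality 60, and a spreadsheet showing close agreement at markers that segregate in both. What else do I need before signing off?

I need the sites that spreadsheet dropped. A caller that invents heterozygotes mostly damages monomorphic positions, and it can do so with high confidence. For every site in each file, I'll compute the heterozygous fraction and minor allele frequency. Fractions under 0.2 imply AA×AA, making every minor-allele call an error. Fractions over 0.8 imply AA×aa. The remainder are AA×Aa, or Aa×Aa if the frequency exceeds 0.37. I'll tally calls that contradict each class separately, sweep the quality cutoffs, and compare where both callers deliver equally many AA×Aa and Aa×Aa calls.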